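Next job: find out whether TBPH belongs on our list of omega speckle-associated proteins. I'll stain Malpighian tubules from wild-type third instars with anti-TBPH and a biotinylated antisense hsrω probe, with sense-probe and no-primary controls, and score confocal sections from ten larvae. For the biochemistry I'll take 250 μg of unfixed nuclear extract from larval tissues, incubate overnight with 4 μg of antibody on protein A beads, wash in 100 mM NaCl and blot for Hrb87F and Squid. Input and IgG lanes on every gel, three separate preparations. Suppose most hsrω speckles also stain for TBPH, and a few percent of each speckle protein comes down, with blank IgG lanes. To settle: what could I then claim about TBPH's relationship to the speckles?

The obvious reading is that TBPH is an omega speckle-associated protein. It sits at most hsrω speckles, and it brings down two known speckle proteins where IgG brings down neither. A few percent recovery is reasonable for dynamic hnRNP complexes, especially as much of each protein lies outside speckles.

What could undo this is binding after lysis. TBPH is an RNA-binding protein, and a night in unfixed extract gives it ample time to meet hsrω RNA already carrying Hrb87F and Squid. A 100 mM wash would preserve such complexes, and IgG lanes would not reveal them. If the pull-down were my only evidence, that would limit the claim considerably.

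For mixing in the extract to explain the whole association, however, TBPH would have to be absent from speckles in intact nuclei. The tubules are fixed with their nuclei in place and never go through extraction, and they show TBPH at most speckles across ten larvae. Rearrangement in a tube could inflate the amount recovered, but it cannot produce that image.

The obvious reading therefore holds, and TBPH goes on the list. I could claim that it localises to omega speckles in larval Malpighian tubules and co-immunoprecipitates with Hrb87F and Squid from nuclear extracts. That is a claim of association, which leaves open whether the contacts are direct or bridged by RNA, and whether speckles need TBPH to form.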